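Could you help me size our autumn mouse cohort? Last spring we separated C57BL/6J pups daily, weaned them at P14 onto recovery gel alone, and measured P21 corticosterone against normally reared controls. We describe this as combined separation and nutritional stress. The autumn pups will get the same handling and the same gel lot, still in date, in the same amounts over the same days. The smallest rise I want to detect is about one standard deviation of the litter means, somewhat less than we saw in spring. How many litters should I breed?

A hasty answer would wrongly discard your spring estimate and demand a diet pilot. Earlier estimates become unsafe when the weaning food changes, because a corticosterone rise obtained on incomplete gel can disappear on moistened chow. You are keeping the gel lot and feeding regimen, so that problem does not arise.

Use the ordinary calculation. For 80% power at two-sided α = 0.05, litters per group are approximately 16 × (SD/difference)². Your ratio is one, so plan on about 16 litters per group, plus a few for breeding losses.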